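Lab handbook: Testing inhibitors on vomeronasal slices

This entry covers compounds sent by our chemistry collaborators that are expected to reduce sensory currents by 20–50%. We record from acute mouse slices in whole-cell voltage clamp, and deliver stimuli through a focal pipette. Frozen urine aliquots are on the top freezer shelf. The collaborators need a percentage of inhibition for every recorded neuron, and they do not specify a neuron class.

1. Stimulate with 10 nM 17β-estradiol 3,17-disulfate (E1050) at −70 mV. Responders can give around 500 pA, whereas 1:100 urine gives a few picoamperes, leaving partial block buried in noise.
2. Allow time to screen many apical neurons, because steroid responders are uncommon and sometimes below 1%.
3. Repeat 5 s pulses in vehicle first. The expected amplitude rests on sparse evidence, so confirm its size and stability here.
4. Report 1 − I(drug)/I(control) for each neuron, because amplitudes vary widely between cells. Confirm recovery on washout to exclude rundown.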